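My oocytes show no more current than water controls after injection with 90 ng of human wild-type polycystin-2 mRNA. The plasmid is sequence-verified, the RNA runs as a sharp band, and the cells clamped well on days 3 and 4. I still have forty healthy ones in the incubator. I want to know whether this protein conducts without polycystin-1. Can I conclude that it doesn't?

Your last recording was on day 4, which is too early to tell. At 90 ng, polycystin-2 alone can remain undetectable through day 5 yet conduct measurably by day 7. Keep those forty cells and clamp them then, beside equally old water controls, in buffered 100 mM NaCl without added calcium. That timing comes from one laboratory, so confirm any current in your next batch by suppressing it with dominant-negative D643K mRNA at 1:1. Resist switching to the activating mutant F604P, whose response to polycystin-1 can be opposite to wild type's.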